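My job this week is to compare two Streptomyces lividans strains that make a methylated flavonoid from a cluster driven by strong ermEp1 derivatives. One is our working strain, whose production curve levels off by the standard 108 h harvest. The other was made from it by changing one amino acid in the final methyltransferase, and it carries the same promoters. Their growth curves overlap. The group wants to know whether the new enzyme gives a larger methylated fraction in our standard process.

I should harvest both strains at 108 h and compare them directly. I'll grow three independent cultures of each from matched inocula, in one batch of medium, with flask positions randomized. After extracting them together, I'll quantify both compounds against standards and calculate methylated product / (methylated product + unmethylated precursor), using molar amounts. I'll report the difference between strains with a confidence interval, along with total titer and dry biomass.

A shared harvest would worry me if one strain had native promoters and the other had replacements. That change can start production later and keep it going for days longer, so the parent's best day can shortchange the engineered strain. It can also upset the balance between operons.

Here, though, both strains have identical promoters, and the harvest time was established with those promoters already in place. The only change is in the enzyme. If it converts the precursor faster or slower by 108 h, that is exactly the effect I was asked to measure. I don't need reporter fusions or a new time course, so I'll start the seed cultures tomorrow.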